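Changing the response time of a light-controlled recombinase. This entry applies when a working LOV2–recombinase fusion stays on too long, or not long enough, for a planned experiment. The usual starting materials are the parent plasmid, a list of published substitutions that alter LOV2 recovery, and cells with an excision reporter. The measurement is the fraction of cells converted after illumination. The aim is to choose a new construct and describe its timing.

A hasty result can mistake dark excision for better activation and overstate the change in timing.

1. Build several variants and expect increased background, because both accelerating and slowing mutations can damage the switch.
2. Above all, test each beside the parent, lit and unlit, at equal growth times and temperature, because leak accumulates irreversibly. Discard leaky or unresponsive variants.
3. Measure the saturating ceiling, since conversion may be incomplete. Report dark fractions separately from induction, (light − dark)/(ceiling − dark).
4. Use 10- and 60-second periods with 10–50% illumination. A faster variant catches up as gaps shorten, unlike a weakened one.
5. Fit each survivor's koff and R0, because fusion kinetics may shift far less than isolated LOV2's. Use dp/dt = kon(1 − p) − koff·p for the active fraction, with kon about 1/s in bright light. Induction is 1 − exp(−∫R dt), where R is R0 times the binomial probability of at least x active subunits among four.
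6. Vary x and report mutant-to-parent ratios, because absolute rates depend on it.

Evidence is narrow and labs disagree, so check your own fusion.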